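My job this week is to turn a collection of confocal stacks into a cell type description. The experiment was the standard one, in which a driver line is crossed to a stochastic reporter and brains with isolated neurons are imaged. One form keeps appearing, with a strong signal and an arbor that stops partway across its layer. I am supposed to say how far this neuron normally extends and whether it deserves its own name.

All my examples share one driver, which could itself be stunting them. More brains would repeat that defect, and strong signal cannot demonstrate normal growth. I will first see whether known types are shorter here than in other lines. Then I will find this cell through an unrelated driver or electron microscopy of another genotype, matching its soma and tract, and use the extent seen there. Evidence for such stunting is thin, so the shape may be real. Until it is confirmed, I will call it putative and model both partial and full coverage.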